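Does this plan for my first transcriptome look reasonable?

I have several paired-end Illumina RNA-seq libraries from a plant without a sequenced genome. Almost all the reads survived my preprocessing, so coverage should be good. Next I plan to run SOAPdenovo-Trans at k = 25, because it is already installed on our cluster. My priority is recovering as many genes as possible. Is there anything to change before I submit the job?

Yes, match the cleaning to the assembler. Keeping almost everything suggests light trimming. That usually helps Trinity and Trans-ABySS a little, but SOAPdenovo-Trans at k = 25 may recover only about half the conserved BUSCO genes it would after strict trimming. Residual errors or adapters are the suspected cause.

1. Pick the assembler first. Trinity or Trans-ABySS with light trimming is the safer default.

2. Run Rcorrector on the raw reads. It generally improves completeness but does not replace trimming. Retain uncorrected files for variant work, especially in a polyploid, where real differences between gene copies may get corrected away.

3. If you stay with SOAPdenovo-Trans, this is the crucial step. Run Trimmomatic in paired mode with ILLUMINACLIP for your kit's adapters, followed by SLIDINGWINDOW:4:15 MINLEN:30. This cuts where mean quality over four bases drops below 15 and discards reads shorter than 30 bases. Hold to it even if a quarter of your reads vanish.

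4. On those filtered reads, also try k = 21 and multiple k-mers, with Trinity alongside. Either setting can rival or overtake Trinity for completeness, although multiple k-mers sometimes cost contiguity and accuracy.

5. Use all your libraries. Try both pooling the reads and assembling each library separately before merging and clustering. Compare complete and duplicated BUSCO genes, because merging can add genes but also redundancy.

6. Assemble the same libraries with light and strict trimming. Compare BUSCO recovery, complete open reading frames and the fraction of reads mapping back. If all three are poor, particularly with elevated GC content, look for adapters and trim harder before buying more sequencing.

That last check matters because the evidence covers few species and settings, and Q15 is not an established optimum. If you later count expression, go back to light trimming, which lets more reads map.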